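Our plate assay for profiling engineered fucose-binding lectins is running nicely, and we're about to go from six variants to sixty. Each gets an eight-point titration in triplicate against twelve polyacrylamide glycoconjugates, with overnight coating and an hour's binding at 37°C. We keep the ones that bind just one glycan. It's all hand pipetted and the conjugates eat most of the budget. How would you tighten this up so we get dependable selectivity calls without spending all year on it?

I'd split this into a cheap screen and a careful confirmation that adds a second carrier. Your calls rest on eleven negatives, and a glycan that is blank on polyacrylamide can bind on albumin, where spacer and density differ. How often is unclear, so check your existing six on both.

The full design is 17,280 wells before controls, mostly spent titrating things that don't bind. Screen all sixty against all twelve polyacrylamide conjugates at two concentrations in duplicate, which takes 2,880 wells. Choose one near saturation on the intended target and one ten to thirty times higher, since weak cross-reactivity only shows at the top. Try this on your six first to check that it gives the same calls.

Then retest the best ten or so against all twelve glycans on both polyacrylamide and human serum albumin, at 37°C and 4°C, because cooling can reveal weak binding. Coat side by side at about 10 µg/ml and subtract each sugar-free carrier's signal. Count reproducible binding on either carrier, and treat single-carrier negatives as unresolved.

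Run full titrations against the target and any glycan that gave a signal, repeated on another day with a fresh protein prep. Define selectivity beforehand, for example as no off-target signal above background at thirty times the target EC50 on the same carrier. Otherwise a weak or poorly folded variant can pass simply because only its best interaction is detectable.

To save conjugate in the screen, titrate the coating once, from about 0.5 to 10 µg/ml, and use the lowest level that keeps your known weak interactions visible. Half-area plates halve consumption, while 384-well plates at 20 to 25 µl cut it about fourfold and are manageable with an electronic multichannel. Buy enough of each lot for the whole campaign. Include the parent lectin and sugar-free carrier on every plate. Confirm each coating with a known binder, though that doesn't prove your variants can reach the glycan.

Keep incubation and washing consistent. Make the final calls at the temperature the lectins will be used at, and report any cold-only binding.

Finally, check the finalists by competition with free sugars and by size exclusion, since multivalent coatings and aggregates can distort apparent selectivity. Corroborate the best two or three on phenotyped saliva or fucosyltransferase-transfected cells, and send them for a glycan array if you need to claim specificity beyond your twelve. If you expect hundreds more variants, multiplexed beads would be worth setting up.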